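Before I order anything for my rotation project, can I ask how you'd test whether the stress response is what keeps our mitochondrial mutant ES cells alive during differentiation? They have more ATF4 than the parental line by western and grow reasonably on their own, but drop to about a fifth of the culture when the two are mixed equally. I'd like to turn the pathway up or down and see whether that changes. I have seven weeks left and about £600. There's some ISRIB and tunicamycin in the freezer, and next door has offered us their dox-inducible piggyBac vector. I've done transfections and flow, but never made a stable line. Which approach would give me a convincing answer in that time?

I'd use ISRIB and halofuginone with flow cytometry. A first stable line could consume most of your seven weeks, and tunicamycin's ER stress and toxicity would muddy the answer.

- In week one, confirm that 200 nM ISRIB lowers ATF4 in differentiating mutants. It can fail against strong stress.
- Run three independent differentiations of each line alone and mixed 50:50, with drug or DMSO refreshed daily.
- Measure absolute numbers and death, since proportions alone mislead.

If ISRIB selectively kills mutants, the response is protective. If it rescues them in mixtures, the response contributes to their loss.

Turn the pathway up with 20 nM halofuginone (or titrated Sal003), watching for toxicity. It may rescue mixed mutants, whose ATF4 can be repressed by proline uptake. Crowding may also protect them, so start near 20,000 cells/cm². Labs' results differ, so check ATF4 in sorted mutants at two densities.

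Spend the money on halofuginone, counting beads, annexin V and ATF4 siRNA as an independent test.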